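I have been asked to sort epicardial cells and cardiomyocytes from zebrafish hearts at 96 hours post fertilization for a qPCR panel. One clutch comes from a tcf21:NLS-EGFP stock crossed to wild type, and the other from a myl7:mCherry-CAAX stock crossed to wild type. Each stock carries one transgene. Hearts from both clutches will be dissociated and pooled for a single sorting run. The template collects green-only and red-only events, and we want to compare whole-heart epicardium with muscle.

First I need to settle whether any epicardial cell I want could have been red inside the heart, because that decides whether the template is safe. In larvae carrying both of these reporters, some ventricular epicardial cells are weakly mCherry-positive. A green-only gate then loses part of the ventricle and probably gives too much weight to the outflow tract. With such fish, I would locate the double-positive cells by confocal imaging and keep those that were epicardial.

My reporters are in different animals, though. Every EGFP-labeled cell comes from a fish with no mCherry transgene, so there is no red ventricular subset to lose. An event with both colors will most likely be a doublet, a cell with attached debris, or spillover. Rejecting it is right, and I will use the template as it stands.

My steps are these.

1. I will reserve a little of each suspension before pooling, and prepare nonfluorescent hearts, to set compensation and thresholds.
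2. I will exclude debris and dead cells, then select singlets by pulse shape.
3. I will collect EGFP-positive, mCherry-negative cells as epicardium and mCherry-positive, EGFP-negative cells as cardiomyocytes. Events with both colors go to waste.
4. If the yield allows, I will rerun a small aliquot to check purity.
5. I will confirm that the green fraction is enriched for postnb, wt1a and aldh1a2, and that it has far less sarcomeric RNA than the red fraction.

The green tube will contain both ventricular and outflow tract epicardium, which suits a question about the whole heart. I do not need a regional imaging survey or an extra collection tube. I will match the stages of the two clutches and book the sorter.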